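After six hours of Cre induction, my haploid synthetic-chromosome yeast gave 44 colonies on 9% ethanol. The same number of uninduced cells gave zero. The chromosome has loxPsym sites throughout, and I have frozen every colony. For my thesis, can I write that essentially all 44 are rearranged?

No, call them candidates until they are tested. Zero growth without induction establishes dependence on the treatment, but the induced culture has its own background. Cells escaping recombination avoid being killed or slowed by it. Perhaps only a third of your colonies are rearranged, although the evidence behind that expectation is narrow.

To find out, screen a random subset with primers on either side of loxPsym sites. Sequence several that look unchanged, checking coverage and split reads. Report p + (1 − p)q, with p the PCR-positive proportion and q the rearranged proportion among sequenced negatives. Include denominators and uncertainty.

Next time, add a reporter that Cre inverts between wild-type loxP sites, switching expression from URA3 to LEU2. Set the induction time from switching and viability measurements. Then omit leucine from plates containing just enough ethanol to block the parent, so that one plate demands both Cre activity and tolerance. You should get fewer, better candidates. Genotype those too, and use backcrossing and reconstruction before claiming that a change causes tolerance.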